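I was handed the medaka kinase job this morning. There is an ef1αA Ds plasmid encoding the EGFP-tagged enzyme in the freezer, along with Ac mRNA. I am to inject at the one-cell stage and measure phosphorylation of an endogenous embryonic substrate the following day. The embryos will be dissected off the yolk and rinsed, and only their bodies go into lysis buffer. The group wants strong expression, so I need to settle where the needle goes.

Would the yolk give me more? It would if I were grinding whole eggs for maximum protein. With ef1αA, unlike β-actin or mRNA, that route gives severalfold more activity, and a whole-egg lysate captures whatever is made outside the embryo.

But my samples are rinsed embryo bodies. Anything made in the yolk gets discarded, and material injected there reaches the embryo poorly. I need the kinase in the same cells as its substrate. I will orient each egg, inject the cytoplasm as usual, and dissect uninjected siblings alongside for the baseline.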